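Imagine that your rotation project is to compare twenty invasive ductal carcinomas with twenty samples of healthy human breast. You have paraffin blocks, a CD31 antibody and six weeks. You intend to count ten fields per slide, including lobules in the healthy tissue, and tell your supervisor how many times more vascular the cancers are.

Look hard at your denominator. The carcinoma vessels will show up with CD31, and they mostly lack CD36. But healthy lobular capillaries can do the reverse, and von Willebrand factor can miss them too. Suppose you overlooked half the normal vessels and none in the cancers. You would report a doubling where the densities were equal.

Will that happen at your bench? Labs have had mixed results, so spend your first week finding out. Take a few slides from each group and stain CD36, laminin and CD31 together, running CD31 both your usual way and with greater sensitivity. Go inside the lobules. Believe that a CD36-only structure is a vessel when laminin wraps it and you also see a lumen, red cells in single file or a junction with a CD31-positive vessel.

Now you have three roads. If your usual stain catches nearly every confirmed capillary, carry on. If only the sensitive version does, use it for all forty samples. And if both leave capillaries out, start by counting every confirmed vessel that has either marker.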